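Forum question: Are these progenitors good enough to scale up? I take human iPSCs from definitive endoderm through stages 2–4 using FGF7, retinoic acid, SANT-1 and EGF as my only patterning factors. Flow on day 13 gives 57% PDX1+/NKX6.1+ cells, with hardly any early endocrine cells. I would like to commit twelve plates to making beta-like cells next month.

Best answer: Your recipe contains no BMP inhibitor, so those double-positive cells could be expressing intestinal genes and yield almost no C-peptide. Having few early endocrine cells offers no reassurance. Co-stain PDX1, NKX6.1 and CDX2, then divide triple-positive cells by all PDX1+/NKX6.1+ cells. If that share is high, try 50 ng/mL Noggin throughout stages 2–4. Lowering CDX2 is not enough, since LDN193189 in stage 2 alone can do that without improving endocrine yield. Evidence is limited, so compare C-peptide+/NKX6.1+ output with and without Noggin in your line before scaling up.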